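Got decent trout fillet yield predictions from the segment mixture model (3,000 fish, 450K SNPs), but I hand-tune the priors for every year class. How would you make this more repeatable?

I'd replace the hand-tuning with one scripted rule for setting priors. The architecture of fillet yield should change little between year classes, so much of the retuning is probably chasing noise.

- Run REML GBLUP first, with the same fixed effects each year, to get genetic and residual variances.
- Derive the prior scales from those variances and the expected number of fitted SNPs, using 4 or 5 degrees of freedom to keep them weak.
- Estimate the proportion of active segments on about 50,000 evenly spaced SNPs, with a uniform prior and one common effect variance, starting chains at 0.04 and 0.4. Fix it at the posterior mean for the 450K run and recalculate the prior scales. Estimated on all SNPs with 3,000 fish, it can approach one, probably by fitting noise, while segment-specific variances can leave it near its starting value.
- Freeze the SNP filters, map and segment size, using 1 Mb unless your current size works well.
- Train on all year classes together, with year class and harvest group fitted.
- Run two or three chains with recorded seeds, requiring R-hat below 1.05 for the variances and breeding value correlations above 0.99.

Test the recipe once by predicting each past year class from earlier ones, alongside GBLUP. If you tuned against validation fish, your old accuracies are optimistic, so a small drop is no reason to reject it.

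Thinning may not be enough for your data. If the segment proportion won't settle, follows its starting value or approaches one, fix it at a typical past value and review it every few generations. Predictions are fairly tolerant of errors in it. If GBLUP comes within about 0.01 to 0.02, use that routinely.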